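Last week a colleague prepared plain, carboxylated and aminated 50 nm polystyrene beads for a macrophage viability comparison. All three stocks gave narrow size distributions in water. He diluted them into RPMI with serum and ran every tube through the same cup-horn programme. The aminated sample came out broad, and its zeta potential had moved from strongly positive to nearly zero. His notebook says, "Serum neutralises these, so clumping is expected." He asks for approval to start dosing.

Approval should wait for one missing control, an aminated sample in medium that has never been sonicated. The charge explanation sounds plausible, but these beads can initially stay mostly single at near-zero zeta potential. Sonication itself can aggregate them, even on a programme that works for the other surfaces. Any viability difference could therefore reflect avoidable changes in delivered dose.

He should halve a fresh dilution of each type, vortex one half and run the other through his programme. Both need immediate light scattering readings, with a medium blank. If only the sonicated half deteriorates, he should remove that step for that bead. If both do, he has grounds to investigate the medium, along with concentration and stock condition.

I would approve the gentlest preparations that consistently show one dominant peak near bead size, polydispersity no higher than about 0.2, and mainly single beads in electron micrographs. They need not share a mixing procedure. He should use the aminated suspension promptly and measure it again at the assay endpoint, as vortexing does not prevent gradual aggregation.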